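Why might an extract containing the right DNA fail a test? With cat faeces, inhibitors can follow the DNA through purification and hold back PCR, so that intestinal parasites go unreported. A solvent wash before extraction lessens the problem.

Blood cultures offer a second example. Procedures that strip out human cells can leave DNA preparations that quickly ruin sequencing pores, probably through residual contaminants. Whether native or introduced during handling, substances travelling with a sample can limit the next process.

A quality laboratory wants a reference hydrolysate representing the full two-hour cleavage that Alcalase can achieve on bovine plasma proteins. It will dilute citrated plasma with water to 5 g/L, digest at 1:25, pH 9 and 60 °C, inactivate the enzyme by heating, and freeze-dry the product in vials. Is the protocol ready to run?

Plasma has companions of both origins, its own small solutes and an added anticoagulant. These meet the protease just as the impurities meet polymerase or pores. The reference would be underdigested, flattering every product later compared with it. Which solutes are responsible is unknown, but together they reduce hydrolysis by roughly a third even at this low loading.

The protocol needs a preliminary dialysis. Hold the plasma behind a 14 kDa membrane in cold distilled water, renewed until conductivity stays at about 1 µS/cm. Determine protein again, and use that result for the dilution and enzyme dose. Digest an untreated portion in parallel, and fill the vials from the dialysed batch, which should reach about 19% hydrolysis.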